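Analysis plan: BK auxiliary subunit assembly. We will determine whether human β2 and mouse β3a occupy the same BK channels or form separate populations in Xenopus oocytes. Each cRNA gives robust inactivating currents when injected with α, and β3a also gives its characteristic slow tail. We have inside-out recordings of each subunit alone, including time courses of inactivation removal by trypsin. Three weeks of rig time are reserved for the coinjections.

We will hold β2:α near 1:1 and inject β2:β3a at 1:4, 1:8, 1:12 and 1:24. An equimolar mix would look essentially like β2, which has a competitive advantage of roughly fourfold or more, although β3a expresses well alone and inactivates two to three times faster. All groups, including fresh controls, will share one oocyte batch and cRNA stocks prepared in parallel.

Injected amounts Q2 and Q3 will enter the analysis only through the effective β2 fraction, p = sQ2/(sQ2 + Q3), where s is the β2 advantage. Uncorrected ratios can prevent convergence.

Steady current, normalized after complete digestion, gives f(t). Fitting the controls with [1 − exp(−t/τ)]^n will supply τ2 and τ3, which must differ, and n should be near four. With a = exp(−t/τ2) and b = exp(−t/τ3), the predictions are:

- Random mixing gives f = [1 − pa − (1 − p)b]^4.
- Segregation gives f = p(1 − a)^4 + (1 − p)(1 − b)^4.

We will fit each model to all ratios together, with one shared s as its only free parameter, and compare residuals at every ratio. A better mixing fit will not prove independent assembly.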